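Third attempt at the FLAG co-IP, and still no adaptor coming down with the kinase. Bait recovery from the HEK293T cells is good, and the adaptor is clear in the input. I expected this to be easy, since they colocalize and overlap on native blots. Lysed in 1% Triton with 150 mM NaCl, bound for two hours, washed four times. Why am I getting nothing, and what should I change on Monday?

Most likely the complex is falling apart during lysis and washing. Kinase and adaptor interactions are often short-lived, and 1% Triton, two hours of binding and four washes give them plenty of opportunity. Colocalization and native comigration are encouraging, but neither proves binding.

On Monday, split one batch of cells four ways:

- Keep your current protocol as the reference.
- Try gentler handling. Use the detergent from your native blots, or 0.2% NP-40, with 100 mM NaCl and 10% glycerol. Keep the lysate concentrated, bind for 45 minutes at 4 °C, and do three quick, cold washes.
- Crosslink before lysis to trap a transient complex. Rinse with PBS, add 1 mM freshly dissolved DSP for 30 minutes at room temperature, and quench with 20 to 50 mM Tris for 15 minutes. Leave reducing agents out until the sample buffer, since they cleave DSP.
- Stimulate the pathway, then use the gentle protocol. Dependence on phosphorylation is my second bet, so include fresh phosphatase inhibitors throughout, such as 1 mM activated orthovanadate and 10 mM NaF.

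Include cells without FLAG bait, especially for the crosslinked condition, and probe for a known partner if there is one. Blot the input, unbound fraction, first wash and eluate. Eluting with 3xFLAG peptide at 150 micrograms per mL helps if the adaptor runs near the antibody chains at 25 or 50 kDa.

Rescue by gentle handling or DSP points to a labile complex, while rescue only after stimulation points to regulated binding.

If everything is blank, the tag may obstruct binding, or excess free bait may be filling the beads. Move FLAG to the other end, transfect less DNA, and try pulling on the adaptor instead. After that, I'd use TurboID, which doesn't need the complex to survive lysis. It's also worth adding FLAG antibody to a native sample: if the kinase shifts and the adaptor stays put, the overlap was probably coincidental.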